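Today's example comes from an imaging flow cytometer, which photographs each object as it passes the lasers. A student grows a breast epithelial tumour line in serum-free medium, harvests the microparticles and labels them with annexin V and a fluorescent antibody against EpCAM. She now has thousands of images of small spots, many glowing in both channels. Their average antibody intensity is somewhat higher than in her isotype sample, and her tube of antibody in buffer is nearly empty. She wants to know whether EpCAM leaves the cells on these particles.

Put that very antibody on microparticles from cells that have no EpCAM. This matters most because antibodies can attach to particles without their antigen, to a degree that an isotype may not match. A camera records a glowing spot either way, and a tube without particles cannot expose the problem.

So our student picks a couple of cell types, perhaps fibroblasts and a lymphoid line, and verifies that they are EpCAM-negative. She harvests several batches of their particles with the same medium and spins as her test sample. She also prepares a known positive, such as platelet microparticles labelled for CD41.

Next she filters and titrates her antibody and stains equal quantities of particles, changing neither clone, dye nor concentration. With imaging settings fixed, she examines events with and without annexin V separately. Lysis in 0.05% Triton helps her tell vesicles from protein complexes, but remember that a nonspecifically stained vesicle dissolves too.

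Suppose she loads the particles onto latex beads instead. Then she also tries each antibody on blocked, empty beads, because blocking succeeds in some laboratories and fails in others. If those beads stay bright, she can stain and wash the particles before coupling, processing antibody alone alongside them to check for pelleted aggregates. Neither order has been shown to be superior, and the negative particles stay in with both.

Now for the arithmetic. Specific signal equals test particle intensity minus negative particle intensity. She has detected EpCAM only if this gap repeatedly exceeds the spread among her negative batches. If both glow similarly, she reports no specific staining, recognising that small or dim vesicles may escape her. A faint or important signal deserves immunogold electron microscopy.

The supporting evidence is narrow, so establish this background for each antibody on your own instrument. You must also know which cells made the particles, which is why the approach does not carry straight over to plasma or urine.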